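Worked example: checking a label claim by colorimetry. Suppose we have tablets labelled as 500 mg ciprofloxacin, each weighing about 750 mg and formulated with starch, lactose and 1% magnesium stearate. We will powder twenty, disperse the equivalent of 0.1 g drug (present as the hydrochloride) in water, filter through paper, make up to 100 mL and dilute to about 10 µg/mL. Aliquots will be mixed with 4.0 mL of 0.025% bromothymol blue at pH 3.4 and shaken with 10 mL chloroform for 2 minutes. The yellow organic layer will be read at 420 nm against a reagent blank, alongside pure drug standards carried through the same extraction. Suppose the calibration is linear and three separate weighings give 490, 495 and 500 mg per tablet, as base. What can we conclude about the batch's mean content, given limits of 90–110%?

The method depends on protonated ciprofloxacin pairing with the dye anion and carrying it into chloroform. Because the standards undergo the same extraction, incomplete extraction is accounted for unless something in the tablets changes it. The excipients are therefore the first thing to consider.

A portion containing 100 mg of drug weighs about 150 mg, so it holds less than 50 mg of excipients, including 1.5 mg of magnesium stearate. After dilution, total excipients cannot exceed about 5 µg/mL. Starch is largely removed by filtration, and lactose is neutral and stays in the water. Magnesium can complex ciprofloxacin, and stearate could in principle compete with the dye, but the lubricant is almost insoluble. Even if it all dissolved, there would be only about one magnesium ion per 120 drug molecules. At pH 3.4, complexation is weak and stearate is mostly uncharged. Any bias should be around 1% at most, whereas the true content would have to be about 10% away from the result to breach a limit.

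Incomplete recovery during dissolution and filtration is the other possibility. However, the hydrochloride dissolves readily at about 1 mg/mL, and loss on the paper should be small against 100 mg of drug. Such a loss would lower the result, and it would need to reach 10% to conceal an over-strength batch. The results are already expressed as base, so no further salt correction is needed.

The mean is 495 mg per tablet, or 99.0% of the label claim, with a standard deviation of 5 mg. The 95% confidence interval for the powdered composite is about 483–507 mg, comfortably inside the permitted 450–550 mg. The batch meets the limits for mean content, although a pooled sample does not establish uniformity between individual tablets.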